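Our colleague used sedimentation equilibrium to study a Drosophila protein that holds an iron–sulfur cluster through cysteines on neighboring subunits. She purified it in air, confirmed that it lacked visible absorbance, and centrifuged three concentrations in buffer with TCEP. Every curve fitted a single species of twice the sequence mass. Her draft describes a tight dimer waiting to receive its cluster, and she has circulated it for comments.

The mass is convincing, but the centrifuge cannot reveal what joins the chains. Adventitious zinc at the cluster ligands would add no color and almost no mass, would tolerate TCEP, and could keep the whole sample paired on dilution. The empty protein might still be monomeric.

The priority is to repeat the run after strong chelation. She should use 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, overnight at room temperature, then exchange treated and control samples into identical degassed, reducing buffer at matched concentrations. Elemental analysis of both would test the metal explanation directly.

She should also measure a variant whose bridging cysteines are alanines, after checking its fold. Finally, she should reconstitute chelator-free protein anaerobically with iron, sulfide and DTT. Rapid anaerobic gel filtration suits that sample better, because the cluster may decay during a long spin.

Monomer after stripping, a consistently monomeric variant and colored dimer after loading would reverse her proposed order of events. Her draft probably stands if neither mutation nor confirmed metal removal separates the chains.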